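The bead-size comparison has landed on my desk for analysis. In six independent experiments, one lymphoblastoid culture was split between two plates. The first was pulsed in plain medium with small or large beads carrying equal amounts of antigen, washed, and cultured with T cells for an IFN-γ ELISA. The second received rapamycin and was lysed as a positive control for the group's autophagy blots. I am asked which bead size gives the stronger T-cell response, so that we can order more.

Seeing rapamycin beside an IFN-γ assay makes me check where it went. When presenting B cells receive it, the later T-cell response can fall despite washing, even with a peptide that needs no processing. In that case I would want matched peptide wells at each dose before interpreting a drug effect.

Here the treated cells all became lysate. The cells that met the T cells were pulsed in plain medium, so the drug could neither impair them nor travel with them into the coculture. I can use the usual paired comparison.

I will confirm that the ELISA readings lie within the standard curve and average the technical replicates. For each experiment I will calculate ln(IFN-γ with small beads / IFN-γ with large beads), then run a one-sample t test of those six values against zero. Exponentiating the mean and its 95% confidence limits gives the fold difference. Any advantage might come from uptake or from processing, but either would serve for this purchase. No additional wells are needed.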